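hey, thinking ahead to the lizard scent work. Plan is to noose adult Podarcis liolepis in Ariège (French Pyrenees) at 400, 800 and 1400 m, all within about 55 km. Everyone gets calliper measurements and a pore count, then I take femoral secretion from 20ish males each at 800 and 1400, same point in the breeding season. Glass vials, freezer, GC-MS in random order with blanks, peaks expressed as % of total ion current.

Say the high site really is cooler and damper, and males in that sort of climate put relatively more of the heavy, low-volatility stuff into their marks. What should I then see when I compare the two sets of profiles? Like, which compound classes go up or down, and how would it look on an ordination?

Femoral secretion in wall lizards is a mixture of protein and lipid, and GC-MS sees the lipid fraction, usually dominated by sterols. Because the peaks sum to 100%, enrichment in heavy compounds necessarily lowers the share of light ones, even if their absolute amounts are unchanged.

Handling could add or remove some of the same compounds. Noosing and callipers do little to material inside the pores, but fingers used during pore counting can contribute squalene and fatty acids, and cap liners can shed plasticisers. Gloves, PTFE-lined caps and the blanks cover these. Sealed glass and freezing limit evaporation and oxidation, while solvent and inlet biases apply to both sites and random order spreads out drift. A false pattern would need substantial site-specific contamination or loss, which is unlikely here.

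Different cryptic lineages could also produce different profiles. That would require a lineage boundary between two sites in one small region, with chemical differences that happen to follow volatility. Nothing given suggests this, although two populations can only show consistency with a climatic explanation.

Under the stated assumption, males at 1400 m should show larger shares of wax esters, longer-chain fatty acids and alcohols, and probably total sterols, with smaller shares of shorter-chain acids and alcohols, aldehydes and light ketones. Individual heavy compounds need not all rise, especially if cholesterol already dominates. A PCA of log-ratio-transformed peaks should show two displaced, probably overlapping clouds, with heavy, generally late-eluting compounds loading towards 1400 m and lighter ones towards 800 m.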